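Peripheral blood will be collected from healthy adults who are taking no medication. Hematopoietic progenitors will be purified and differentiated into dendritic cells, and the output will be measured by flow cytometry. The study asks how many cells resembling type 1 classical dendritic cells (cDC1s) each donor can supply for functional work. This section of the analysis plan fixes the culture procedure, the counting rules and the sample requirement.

These donors have received no mobilizing agent. Their blood will provide only about 15,000 progenitors per 100 million mononuclear cells, and protocols designed for cord or mobilized blood may waste them. Such progenitors can fail to expand without feeders and do poorly on OP9/OP9-hDLL1. Our main decisions are therefore to plate directly and to substitute human bone marrow mesenchymal stromal cells (MSCs) for parental OP9. The substitution should give around ten times as many live cells, with more of them cDC1-like.

1. On the day before sorting, we will detach feeders with 0.05% trypsin and irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy.
2. Round-bottom 96-well plates will receive 2,250 MSCs and 750 OP9-hDLL1 cells per well in IMDM containing 10% fetal calf serum, penicillin, streptomycin and 50 µM β-mercaptoethanol.
3. At 24 hours, we will gently wash off loose feeders and add 1,000 CD3−CD19−CD34+c-KIT+ cells per well.
4. The medium will contain FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Half will be replaced, with cytokines, every six to seven days.
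5. We will harvest between days 14 and 21, anticipating total expansion near 100-fold.
6. We will count CLEC9A+IRF8+SIRPα− cells and report the smaller XCR1+CLEC9A+ population separately. CD141 alone would include CD14+ monocytic cells. Functional work will use sorted cells, since cDC2-like cells also develop.
7. Required input will be calculated as target cells / (gated yield per progenitor × sorting recovery). We will scale by adding wells.

These are research-grade working conditions from a single laboratory, and they have not been shown to be optimal. Results elsewhere are mixed, and serum-free OP9 culture may also work. A preliminary run will split each donor's progenitors between the two feeder mixtures to verify the gain and set the harvest day.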